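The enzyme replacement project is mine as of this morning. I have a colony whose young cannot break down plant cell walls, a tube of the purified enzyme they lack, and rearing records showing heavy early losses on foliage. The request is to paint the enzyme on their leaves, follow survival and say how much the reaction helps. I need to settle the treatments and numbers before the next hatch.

What am I actually putting on the leaf? It is a catalyst, but it is also protein that these animals can eat without opening a cell. Dividing my dose by total leaf protein would falsely reassure me, because much of that total is out of their reach. Even denatured enzyme could save some, so a comparison with vehicle alone could flatter the reaction.

I therefore need vehicle, active enzyme, boiled enzyme and albumin, with equal protein masses and a common wetting agent. I will verify that boiling destroys the activity.

For numbers, I will assume that boiled enzyme and albumin fall halfway between the extremes. Detecting half the gap takes roughly four times as many animals, and shared cages raise that further. The halfway figure has little evidence behind it, so I will use the first hatch as a pilot.

In a Cox model allowing for cages, active against boiled will give me the catalytic effect. Albumin against vehicle will tell me what simply supplying protein is worth.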